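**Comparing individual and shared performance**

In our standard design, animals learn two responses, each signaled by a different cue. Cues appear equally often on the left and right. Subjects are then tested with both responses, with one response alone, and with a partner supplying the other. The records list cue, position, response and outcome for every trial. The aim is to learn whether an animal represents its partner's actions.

1. **Examine response rates before difference scores.** For each subject and condition, count responses to assigned and unassigned cues separately. An animal that answers everything scores 50% regardless of compatibility, so its solo zero falsely makes the joint effect look social.
2. **Teach withholding if both rates approach 100%.** Two-choice training never required it. Use central cues to keep position irrelevant, move from forced-correct to free trials, and reward both correct action and correct inaction.
3. **Increase the wait gradually.** Subjects must last the full test window. Begin near one second and advance after 80% correct in two consecutive 40-trial blocks.
4. **Verify the skill at every session.** Old habits can return, so require eight of ten refresher trials correct and selective responding during testing.
5. **Repeat all conditions.** This equates training history. Counterbalance solo runs with and without rewards for withholding, because payoffs may matter.
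6. **Only then compare effects.** Use a binomial mixed model. An effect in animals working alone shows that a partner is not needed. Laboratories report differing outcomes, so establish whether this happens in your colony.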